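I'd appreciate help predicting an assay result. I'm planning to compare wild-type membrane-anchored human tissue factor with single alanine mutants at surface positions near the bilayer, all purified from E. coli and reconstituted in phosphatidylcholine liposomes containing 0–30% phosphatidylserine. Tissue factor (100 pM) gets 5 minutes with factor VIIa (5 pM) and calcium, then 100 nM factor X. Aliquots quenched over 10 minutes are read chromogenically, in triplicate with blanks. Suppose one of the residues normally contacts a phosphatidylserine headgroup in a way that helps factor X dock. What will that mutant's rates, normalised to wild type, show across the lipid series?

The contact you describe can only help when phosphatidylserine is present, but phosphatidylserine also recruits factor X through its Gla domain. As the membrane supplies substrate more effectively, 100 nM factor X approaches or exceeds the apparent Km, and a docking defect costs less.

A generally damaged protein could also give low rates. However, single surface alanines rarely unfold tissue factor, and positions near the bilayer are mostly away from the main VIIa interface. With a twentyfold excess of tissue factor, modest affinity changes should have limited effects. Normal stimulation of VIIa peptide-substrate cleavage, measured at higher concentrations, would confirm this.

The pure phosphatidylcholine point is less secure, because 5 pM enzyme will generate very little Xa there. It may need more enzyme or a longer incubation to give a meaningful ratio.

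I'd expect the mutant to fall clearly below wild type at low phosphatidylserine, roughly 5–10%, then recover partly or largely towards a ratio of one at 20–30%, with absolute rates rising for both proteins. At 0%, a purely headgroup-specific defect should give a ratio near one, if measurable. A deficit persisting there would suggest that the residue also contacts factor X directly or supports local structure.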